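**Preparing samples for timed assays**

When a glucocorticoid fails to make cultured rat insulin-producing cells divide, it is easy to call the compound inactive. Yet cells that respond when freshly plated can lose that ability within a week in serum-free medium, while remaining alive. The reason is unknown.

Yeast offers a quicker example. A dose of azide slows particles within the cells strongly if added straight to the culture, but only modestly after a sugar-free wash. This protection is also unexplained. In both cases, handling before the test helps to decide its outcome.

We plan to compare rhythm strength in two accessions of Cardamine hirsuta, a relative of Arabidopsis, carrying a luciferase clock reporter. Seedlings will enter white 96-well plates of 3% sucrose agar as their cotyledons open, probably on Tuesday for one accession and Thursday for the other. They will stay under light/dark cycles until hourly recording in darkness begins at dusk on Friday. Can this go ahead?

The shared start conceals unequal holding times, and a state acquired during holding may persist into the measurement. The stay in the wells resembles the rat cells' days in culture and, like the yeast's wash, differs between groups. The accession loaded first could be wrongly assigned the weaker clock.

In Arabidopsis, extra cycles in the wells increase damping and failed fits, and delay phase by about an hour each. The cause is unknown, and age may contribute. For Cardamine this is only a suspicion, so check before running the comparison.

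1. Give each accession zero, one, two or three cycles in the wells, matched for age at recording.
2. Fit the same window of at least three cycles, and compare phase and damping.
3. Report failed fits, and count each as 1 in the mean relative amplitude error.
4. Adopt the shortest workable stay, and stagger sowing so that both accessions are loaded together.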